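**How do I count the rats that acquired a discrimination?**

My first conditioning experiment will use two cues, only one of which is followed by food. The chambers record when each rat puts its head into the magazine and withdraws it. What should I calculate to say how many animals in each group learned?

**Best answer**

Most people start by comparing magazine time between cues, but that can undercount learners. Some rats discriminate mainly in how often or how soon they enter. Counting only entries misses those that discriminate in time.

Calculate every rat's cue difference in entries, percent time and latency. You can supplement these with each rat's first principal component, computed from its z-scored trial values with latency reversed.

Put the three raw differences side by side in your report. If the groups differ, run another kind of learning test before blaming impairment or response style.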